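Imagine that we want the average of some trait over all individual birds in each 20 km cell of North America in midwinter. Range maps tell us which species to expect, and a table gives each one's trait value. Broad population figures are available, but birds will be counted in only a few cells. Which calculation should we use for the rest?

Counting n individuals of each species with trait x gives

Σnx / Σn = mean(x) + cov(n, x) / mean(n),

where the covariance divides by species number. The first term weights species equally. The second vanishes when abundance and trait are unrelated, as is nearly true on average for mass and generation length. Estimating it crudely adds error, which plausibly explains why equal weights usually win, despite modest fits.

So map mean(x), then compare R² and slope with weighted maps against held-out counts. Try weights where clearly better, as count weights are for vertebrate eaters, and count locally where both disappoint.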